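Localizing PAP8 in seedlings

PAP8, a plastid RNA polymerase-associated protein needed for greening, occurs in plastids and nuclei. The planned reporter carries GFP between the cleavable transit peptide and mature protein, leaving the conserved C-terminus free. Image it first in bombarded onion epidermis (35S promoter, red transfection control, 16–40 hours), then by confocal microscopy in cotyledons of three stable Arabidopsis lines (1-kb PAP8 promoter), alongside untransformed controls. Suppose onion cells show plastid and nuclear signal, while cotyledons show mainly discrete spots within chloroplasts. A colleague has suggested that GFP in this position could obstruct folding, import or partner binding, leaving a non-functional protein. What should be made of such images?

The transit peptide still leads the fusion, so it can direct import and then be removed, and plastid fluorescence shows that import works. Could GFP nevertheless disrupt folding or binding? A fusion unable to find its partners would probably fill the stroma diffusely or aggregate, and aggregation is less likely at native-promoter levels across three lines. Discrete spots are instead what association with the polymerase at nucleoids predicts. The images therefore support PAP8 concentrating in chloroplast foci, probably nucleoids, with nuclear access evident in the strongly expressing onion cells. Claiming full function would require rescuing the albino pap8 mutant, but this localization is reasonable to report as it stands.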